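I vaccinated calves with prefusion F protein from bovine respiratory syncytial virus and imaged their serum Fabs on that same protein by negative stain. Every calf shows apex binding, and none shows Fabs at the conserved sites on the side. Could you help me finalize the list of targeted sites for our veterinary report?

Before finalizing it, add a related, stable prefusion F that conserves those side sites and binds your sera, perhaps human RSV F. The vaccine protein alone can miss minor responses, possibly because dominant antibodies obscure them. Complex every calf's Fabs with each protein separately, under identical conditions, and list every site seen on either. Keep both, since the relative may lose apex binders. Evidence for this is sparse and comes from HIV Env, so repeat the original complexes and check key negatives by competition. Label remaining blanks "not detected with these probes."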